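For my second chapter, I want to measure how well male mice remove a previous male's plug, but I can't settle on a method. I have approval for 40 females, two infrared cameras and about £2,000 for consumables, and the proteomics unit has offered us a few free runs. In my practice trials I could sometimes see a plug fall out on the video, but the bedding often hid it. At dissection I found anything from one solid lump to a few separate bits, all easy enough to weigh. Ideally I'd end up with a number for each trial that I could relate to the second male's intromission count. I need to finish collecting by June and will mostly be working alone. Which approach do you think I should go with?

I would stop each trial before the second male ejaculates, then dissect the female and weigh the plug that remains. Every piece then belongs to the first male, so lumps and fragments simply add up to one number, the milligrams remaining. Once both have ejaculated, even cleanly separated pieces cannot safely be assigned by position. In bank voles, and possibly mice, the piece nearest the cervix can contain both males' material.

Use about four females to pilot this, eight as controls with no second male, and 28 for trials, expecting some not to remate. Allow the first male one ejaculation, confirm the plug without disturbing it, and introduce the second after a fixed delay, say 30 minutes. Randomly assign him a stopping point, perhaps 5, 10 or 20 intromissions, adjusted to fall below your males' usual count at ejaculation. Assigning the count matters because a stubborn plug could itself provoke more intromissions. If he ejaculates early, record the remaining first-male mass as missing and report those trials separately.

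Dissect all females, including controls, at the same time after the first ejaculation, say two hours. Blot the pieces consistently and weigh them straight away to 0.1 mg. Replace the bedding with a bare dark floor, habituate the mice to it, and film from the side and above. Collect fallen pieces promptly so that you can also estimate the proportion removed, drying both portions to constant weight because fragments on the floor lose water quickly.

Relate remaining mass to intromission count, accounting for male identity if you reuse males, and rest plug donors for a week. Three or four trials a week is manageable alone, so allow about three months. Pair only females in oestrus to save wasted evenings.

Proteomics becomes the better choice if you need the second male to finish mating, since weight alone cannot tell you whose plug is left. In that case, feed a few reusable first males heavy lysine diet for at least 40 days, digest both ends of intact plugs and both halves of each separate piece, and score whether any first-male material remains. Composition can vary along a plug, so multiplying one sample's share by the whole mass will not reliably give his contribution. Get quotes first, because the diet and extra runs could exceed your £2,000.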